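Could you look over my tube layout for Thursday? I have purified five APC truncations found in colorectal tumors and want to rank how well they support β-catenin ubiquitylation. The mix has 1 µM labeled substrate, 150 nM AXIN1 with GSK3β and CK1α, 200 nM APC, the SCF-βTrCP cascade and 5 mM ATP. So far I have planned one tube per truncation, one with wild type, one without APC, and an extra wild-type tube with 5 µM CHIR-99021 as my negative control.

Put that 5 µM CHIR-99021 in all the comparison tubes, including no APC, then add ATP and incubate for 30 minutes. Against 5 mM ATP it only slows GSK3, so use kinase-dead GSK3β as your negative control.

At full speed, the AXIN1 complex gets so much substrate ubiquitylated unaided that your truncations will look alike. Slowing it costs the APC-free tube most, stretching wild type's advantage to around sixfold. The best dose may differ in your hands, so first try 0 to 20 µM with and without wild type, keeping the widest measurable ratio.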